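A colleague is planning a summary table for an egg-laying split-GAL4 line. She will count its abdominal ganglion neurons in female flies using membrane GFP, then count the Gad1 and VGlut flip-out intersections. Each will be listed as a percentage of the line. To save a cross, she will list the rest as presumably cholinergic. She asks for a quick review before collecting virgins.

The omitted cross is the one most worth adding. Gad1 and VGlut counts can each sit below an abdominal driver's count while Cha alone roughly equals it. Her table would look consistent even if her line behaved that way, because the last entry is forced to complete the total.

Without evidence that the intersection cells belong to the counted parent, neither the percentages nor the leftover category is justified. She should add Cha, check the three-way sum against the parent, and tabulate four separate counts with their variability and sample sizes.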